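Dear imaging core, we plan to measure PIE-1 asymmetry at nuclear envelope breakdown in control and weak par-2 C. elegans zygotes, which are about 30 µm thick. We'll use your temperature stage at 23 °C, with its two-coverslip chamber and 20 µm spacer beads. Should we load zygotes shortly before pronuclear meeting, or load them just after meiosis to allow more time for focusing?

Your chamber is thinner than your specimen, and one option confines it while a weakened patterning process is under way. Normal cells may correct for such interference where defective ones cannot, so sharing a chamber doesn't guarantee sharing an error.

These beads will let the glass flatten the embryos. On agarose, early flattening can make a weak par-1 mutant variable, perhaps because a backup is absent. For par-2 in our chamber we can only suspect it, but it could blur or distort your strain difference.

Please load late, letting polarity develop in the mother. Check both strains in transmitted light as soon as the chamber closes, and use only zygotes already at maternal pronuclear migration or beyond. Skip younger ones even if both pronuclei show. To settle whether your allele is sensitive, load a separate group early and compare means and spreads at envelope breakdown.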